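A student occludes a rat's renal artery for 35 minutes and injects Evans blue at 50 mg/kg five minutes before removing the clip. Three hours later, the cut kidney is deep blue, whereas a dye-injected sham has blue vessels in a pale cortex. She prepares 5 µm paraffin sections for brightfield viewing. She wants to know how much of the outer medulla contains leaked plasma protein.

**Question 1. Can she get her answer by counting blue tubules?**

No. The organ's color establishes gross leak, but the escaped dye may be undetectable in a thin paraffin section under brightfield. Tubules full of albumin could be recorded as negative. This is a qualitative observation with narrow support, and it does not extend to fluorescence or to frozen or thick sections.

**Question 2. What should she measure?**

She should perform albumin immunohistochemistry and find the percentage of outer medullary tubules with stained lumens or diffusely stained cells. Vessel contents and small reabsorption droplets do not count, and they should be all that stains in the sham. Hemoglobin can produce false brown signal, so she must block endogenous peroxidase and test injured tissue without primary antibody and with chromogen only. Finding the positive tubules on an adjoining unstained slide lets her check what the dye missed.

**Question 3. What does the blue remaining on that unstained slide mean?**

It traces returning blood. Blue red cells entered during reperfusion, while undyed ones were there already. Swollen vessels crowded with blue cells suggest trapping. Capillaries lacking dye suggest failed reflow and reveal nothing about their barrier.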